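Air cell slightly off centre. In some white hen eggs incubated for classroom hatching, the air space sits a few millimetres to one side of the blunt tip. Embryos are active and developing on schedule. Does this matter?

No, an air cell a few millimetres off the blunt tip is normal variation, and with active embryos developing on schedule you should expect an ordinary hatch. The cell forms where the two shell membranes separate as the egg cools after laying, which is often a little off centre. White shells simply make it easier to see.

- Keep the usual settings of 37.5°C in a fan incubator and about 45 to 55% humidity, with eggs on their sides or blunt end up.
- Turn at least three times daily until day 18, then stop and raise humidity to about 65 to 70%.
- At the day 18 candling, outline the air cell in pencil and lay each egg with the side where the cell dips lowest facing up. Chicks usually pip near there, so the class gets a good view.

Expect the cell to enlarge and become noticeably more slanted in the last few days as the chick moves into position. The ones that do reduce hatching sit at the pointed end or well down the side, or move freely when the egg is tilted.

Once a chick has made its first hole, it may rest for 12 to 24 hours before emerging, so warn the pupils about the wait and keep the lid shut.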